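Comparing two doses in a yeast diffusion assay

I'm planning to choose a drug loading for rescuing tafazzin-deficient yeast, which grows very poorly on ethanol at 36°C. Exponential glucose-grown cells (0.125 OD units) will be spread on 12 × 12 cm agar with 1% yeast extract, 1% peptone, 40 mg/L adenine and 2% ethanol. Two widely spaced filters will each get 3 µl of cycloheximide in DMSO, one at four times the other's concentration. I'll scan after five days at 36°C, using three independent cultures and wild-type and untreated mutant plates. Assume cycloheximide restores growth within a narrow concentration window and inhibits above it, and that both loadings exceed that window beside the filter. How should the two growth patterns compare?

Cycloheximide diffuses outward from each filter, creating a concentration gradient that falls with distance. The mutant grows well only where its exposure lies within the rescue window.

Each filter should therefore have a clear inner zone of inhibition, then a ring of growth, then the faint background seen on untreated mutant plates. The fourfold loading will give a larger clear zone and a ring farther out. The radius should increase much less than fourfold, because its square grows roughly with the logarithm of the loading. Peak growth should be similar, since both rings experience similar concentrations, so the larger ring does not mean better rescue. Either loading works, with the lower using less plate space.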